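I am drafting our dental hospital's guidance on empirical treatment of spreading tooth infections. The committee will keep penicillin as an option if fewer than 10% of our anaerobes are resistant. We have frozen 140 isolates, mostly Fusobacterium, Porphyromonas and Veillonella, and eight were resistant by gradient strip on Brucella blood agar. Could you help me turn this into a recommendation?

Retest the 132 apparently susceptible isolates by agar dilution before drafting anything. Strips tend to read penicillin minimum inhibitory concentrations (MICs) too low in fastidious anaerobes and can miss roughly half the resistance, enough to put your 6% on the wrong side of the committee's limit. That size rests on thin evidence and varies by genus, so simply doubling your figure will not do.

Prepare doubling penicillin dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units per isolate, including your eight resistant ones and reference strains. Read after 48 hours anaerobically, extending only if drug-free controls grow poorly, and apply the breakpoint you used for the strips.

Base the recommendation on the agar dilution rate and its confidence interval. If that interval includes 10%, tell the committee that its criterion has not been clearly met. Should they meet before retesting is finished, explain that 6% is probably an underestimate and cannot yet justify keeping penicillin.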